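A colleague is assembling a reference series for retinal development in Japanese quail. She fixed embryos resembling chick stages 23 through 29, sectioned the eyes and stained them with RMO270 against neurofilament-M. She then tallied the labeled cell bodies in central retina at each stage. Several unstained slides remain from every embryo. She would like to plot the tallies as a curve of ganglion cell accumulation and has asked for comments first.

Tallies like these arise as young neurons switch on neurofilament-M. In chick, precursors of every retinal neuronal class do so temporarily, and they also carry the RA4 antigen. If quail behaves similarly, her curve mixes ganglion cells with future amacrine, horizontal, bipolar and photoreceptor cells. Selecting elongated or vitreal cells would not help, because amacrine and horizontal precursors also travel inward.

She should use the spare slides to count Islet1-positive cells lacking Prox1.

1. Group embryos by morphological stage. Choose 10 µm sections at a fixed distance from the optic nerve head, taking the chick range of 50–600 µm as a starting point.
2. Apply mouse anti-Islet1 at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI, adjusting dilutions for quail as needed.
3. Score Islet1-positive, Prox1-negative nuclei through the whole retinal thickness in thin confocal planes. Rejecting Prox1-positive nuclei removes horizontal cells.
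4. At stages equivalent to chick day 6, meaning 27–31, also reject cells containing choline acetyltransferase (ChAT), or cross-check with Brn3a. The first cholinergic amacrine cells otherwise pass as ganglion cells.
5. Confirm at each stage that Islet1 does not overlap with the amacrine marker AP2α, and that it largely matches Hu C/D in the oldest embryos. Neither check replaces step 4.
6. When pairing mouse antibodies, develop Islet1 first at about 1:5,000 with tyramide, then stain conventionally for the other. Verify that the ordinary secondary cannot detect the diluted Islet1.

This scheme rests mostly on qualitative colocalization in chick, without lineage tracing, so she must validate it in quail through these co-stains and treat the counts as estimates. It should not extend to the equivalent of chick day 7, when Islet1 spreads to more cell classes. Her existing curve can stay if she relabels it as mixed neuronal precursors and young neurons.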